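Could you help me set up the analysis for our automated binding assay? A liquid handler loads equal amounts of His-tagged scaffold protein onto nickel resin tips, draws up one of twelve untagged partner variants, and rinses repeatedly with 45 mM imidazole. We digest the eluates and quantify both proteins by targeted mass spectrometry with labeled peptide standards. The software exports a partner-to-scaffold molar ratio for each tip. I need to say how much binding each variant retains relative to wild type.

Export the two amounts separately, and compare partner recovery at fixed scaffold input. Imidazole can remove scaffold from a tip just as it does from beads, and bound partner may reduce that loss. If wild type retained twice as much scaffold as a variant did, the software's ratio would double that variant's apparent relative binding, however accurate the spectrometer is.

1. Add scaffold-only tips, plus scaffold-free tips for every variant and dose. Keep resin, rinse cycles and the fraction injected constant, and preferably use several doses.
2. Calculate net partner in pmol by subtracting the matching scaffold-free result.
3. Report net variant / net wild type at equal doses.
4. Graph eluted scaffold beside those results for independent runs. If it shifts consistently with dose or variant, leave it out of the denominator and handle tip variation through replication. If it only scatters around the scaffold-only value, dividing is reasonable.
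5. Treat the percentages as semiquantitative, and retest important variants by capturing the partner through biotin. The defect's size may differ in that format.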